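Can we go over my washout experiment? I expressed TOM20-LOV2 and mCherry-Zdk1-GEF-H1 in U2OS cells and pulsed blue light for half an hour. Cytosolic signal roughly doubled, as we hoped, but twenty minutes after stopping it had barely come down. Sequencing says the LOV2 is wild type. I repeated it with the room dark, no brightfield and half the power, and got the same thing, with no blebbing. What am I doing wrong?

Probably nothing in your illumination. My best bet is the anchor. Plain TOM20-LOV2 tends to aggregate, so it can release GEF-H1 normally yet recapture it poorly. Wild-type LOV2 resets within a couple of minutes, and your repeat makes stray light and photodamage unlikely.

Insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image it last, since its excitation activates LOV2. Even then, many cells may not recover, so record at least twice what you need and allow half an hour of darkness. Assess reversal only in cells that recapture, and report exclusions.

While cloning, look for aggregates and check the alternatives:

1. Microtubules can hold released GEF-H1. Look for filaments in a confocal plane near the cell edge after release. Then repeat after 30 minutes in 10 µM nocodazole. If recapture returns, switch to a microtubule-binding-deficient GEF-H1 such as C53R. It is more active, so keep expression low. Nocodazole itself activates RhoA, so use it only diagnostically.
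2. Run mCherry-Zdk1 alone through the same protocol. Recovery within a few minutes suggests the cargo contributes. If it also sticks, suspect aggregated or insufficient anchor. For the latter, try about 3:1 anchor to cargo DNA.
3. Compare one minute of release with thirty. Failure only after long release suggests gradual trapping or aggregation, so use dimmer cells and shorter bouts.
4. Check the measurement. GEF-H1 can contract and thicken cells without blebbing, raising apparent cytosolic intensity. Measure the mitochondrial to cytosolic ratio, using a far-red mitochondrial marker to mask each frame.

I would do the Zdk1 control and nocodazole test in one session. If full-length protein stays stuck with the new anchor and you only need reversible RhoA activation, use an isolated DH-PH domain.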